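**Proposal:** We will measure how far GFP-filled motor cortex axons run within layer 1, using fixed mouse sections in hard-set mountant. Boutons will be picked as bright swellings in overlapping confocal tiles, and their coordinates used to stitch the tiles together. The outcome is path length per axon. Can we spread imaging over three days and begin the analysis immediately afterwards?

**Review:** Most readers will worry that boutons appear and vanish over three days, but this tissue is fixed.

A subtler issue is that objects are being named from their contours, which generally sweeps in other things of similar build. Some of these "boutons" may well be empty thickenings or parked mitochondria, and real synapses may lie unmarked between them. Labs report differing rates, so a study of synapse density would have to check both errors in its own pathway.

For that to damage a result, though, the result must depend on which swellings are synaptic. Here they serve only as landmarks. A bulge around a mitochondrion occupies the same place in two overlapping tiles just as a true bouton does, and an unmarked synapse takes nothing from the axon's length. Image over the three days, stitch on any clearly matched swellings, and go straight on to measuring lengths.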